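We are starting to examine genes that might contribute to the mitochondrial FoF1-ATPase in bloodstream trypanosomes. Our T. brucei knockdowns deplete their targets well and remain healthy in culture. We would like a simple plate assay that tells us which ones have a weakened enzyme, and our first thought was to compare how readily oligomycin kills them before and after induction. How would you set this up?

I would target the enzyme's ATP supply with carboxyatractyloside, an inhibitor of the ADP/ATP carrier. Healthy growth says little, because the ATPase has a large reserve. With strong depletion, expect oligomycin to become only about twice as potent, while carboxyatractyloside can become ten or more times as potent. Plausibly, cells with few complexes cannot tolerate restricted substrate, but the mechanism is unproven and the evidence is narrow.

Start by testing both drugs on parental cells and a viable known-subunit knockdown, with and without inducer. Judge them by shift relative to scatter, even if carboxyatractyloside requires millimolar doses.

For the screen, induce for roughly four days. Place induced and uninduced cells on one plate, give each its own untreated wells, and span four orders of magnitude in dose. After reading resazurin, divide the uninduced EC50 by the induced EC50. Call hits against the spread of parental log ratios.

Faulty ATP supply can also score, so follow up with blue native immunoblots, a carrier blot and safranin O measurements in permeabilized cells.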